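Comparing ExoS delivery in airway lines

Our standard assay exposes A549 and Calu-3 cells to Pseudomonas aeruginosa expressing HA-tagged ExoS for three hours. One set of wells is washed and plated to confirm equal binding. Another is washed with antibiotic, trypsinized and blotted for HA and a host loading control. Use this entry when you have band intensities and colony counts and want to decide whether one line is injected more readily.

A trypsin-protected band includes effector contained in or secreted by internalized bacteria, as well as effector injected from outside. Although Pseudomonas is mainly extracellular, equally bound lines can internalize severalfold different numbers, potentially explaining the whole difference between lanes.

1. Run chamber slides beside every blot, with identical medium, dose and timing, because uptake depends on these conditions. Add an earlier slide to catch cells while they are still flat.
2. Stain the bacterial surface red before permeabilizing, so that antibody reaches only external organisms. Then fix, permeabilize and stain all bacteria green. Green-only bacteria are internal. Use other channels for HA and actin to locate effector and cell edges.
3. Keep separate internal and external tallies for about 150 cells per condition, spread over independent experiments. Never substitute cell-associated colony counts, which merge the two. Record HA clustered around internal bacteria, since it suggests secretion after entry.
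4. Work out A549/Calu-3 ratios for band intensity, internal bacteria per cell and external bacteria per cell. A band ratio resembling the internal ratio points toward uptake. Dividing by external counts cannot fix this, because the numerator still includes the internal contribution.
5. Collect fresh blots and counts for every strain and treatment, because effectors themselves change uptake. Plot signal against internal counts, and check whether the bands converge wherever uptake does.
6. Probe for the RalA mobility shift, which reports ExoS activity in the host. A stronger HA band with a weaker shift warns that some signal may not be reaching targets.
7. Write "greater cell-associated ExoS accompanying greater internalization" if signal follows uptake. An injection difference remains defensible if uptake is minimal or comparable.

The evidence behind this procedure is narrow and correlative, so apply no fixed correction. These measurements neither quantify ExoS retained in bacteria nor exclude an additional difference in surface injection.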